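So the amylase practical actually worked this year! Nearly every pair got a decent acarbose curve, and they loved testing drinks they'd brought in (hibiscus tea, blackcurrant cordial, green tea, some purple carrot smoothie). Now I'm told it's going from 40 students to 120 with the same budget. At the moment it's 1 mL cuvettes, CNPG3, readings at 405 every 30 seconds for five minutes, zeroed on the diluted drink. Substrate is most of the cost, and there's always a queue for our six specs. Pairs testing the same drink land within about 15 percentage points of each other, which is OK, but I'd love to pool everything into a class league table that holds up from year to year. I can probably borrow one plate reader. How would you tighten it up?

Move it to the plate reader at 200 µL per well. That cuts substrate fivefold, so three times the students costs about 60% as much before replicates.

- Give every plate uninhibited controls and an acarbose curve. Rank drinks as acarbose equivalents per mL, which cancels much of the yearly enzyme variation.
- Run three dilutions per drink, with enzyme-free blanks, using whichever falls nearest 50% inhibition. Pool across pairs for replication.
- Adjust drinks to assay pH and spin down smoothies, since acidity alone can put hibiscus top.
- Prepare reagents centrally, start with a multichannel at the reader, and fit five-minute slopes at a fixed temperature.

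Purple carrot may inflate rates at 405 nm despite blanking, though this isn't settled. If it shows no inhibition, list it as inconclusive and compare chloronitrophenol standards with and without the drink.

Eight pairs per plate makes eight short runs. Rehearse one beforehand, and if the loan falls through, try 500 µL in semi-micro cuvettes, checking the beam height.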